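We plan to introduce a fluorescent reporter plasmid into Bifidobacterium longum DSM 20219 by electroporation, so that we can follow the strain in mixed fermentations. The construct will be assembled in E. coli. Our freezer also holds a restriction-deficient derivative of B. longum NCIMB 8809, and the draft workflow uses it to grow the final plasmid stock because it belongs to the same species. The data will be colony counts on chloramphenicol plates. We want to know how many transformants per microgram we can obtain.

Plasmid source. We will drop the passage through the NCIMB 8809 derivative. Its plasmid transforms DSM 20219 worse than unmethylated E. coli plasmid does, probably because the methylation is incompatible, so the extra step would cost us colonies. We have no restriction-deficient derivative of DSM 20219 itself, which would be our first choice. We will therefore build and sequence the construct in ordinary E. coli and prepare the working stock in dam⁻ dcm⁻ JM110. This is a starting point, with no established advantage over ordinary E. coli.

Measurement. One batch of cells will receive three separate pulses, each with 1 µg of gel-checked plasmid, and one pulse without DNA. Efficiency will be calculated as colonies divided by the product of micrograms added and the fraction of the recovery culture plated. We will report all three values with the plasmid source.

Decision. If the control plate is clear and we obtain reporter clones, we will keep JM110. If yields are poor, we will try a small plasmid with the same replicon and marker before building a donor from DSM 20219.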